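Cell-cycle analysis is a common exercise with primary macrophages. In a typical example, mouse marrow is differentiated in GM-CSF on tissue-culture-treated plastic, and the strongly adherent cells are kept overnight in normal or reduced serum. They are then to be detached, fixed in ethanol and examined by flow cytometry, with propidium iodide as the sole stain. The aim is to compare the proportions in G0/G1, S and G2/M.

Detach the cells with Accutase at 37°C in the ordinary way. Warm digestion is a concern when surface staining intensity is being measured, because it can reduce the CD11b signal. Such experiments call for ten minutes at room temperature followed by gentle scraping. Here the only stain reports DNA, which is unaffected by the trimming of surface proteins. Collect the released cells, scrape off any remainder, and pipette to a single-cell suspension. Wash, fix in cold 70% ethanol, wash again, and stain with propidium iodide plus RNase. Exclude doublets before fitting the histogram.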